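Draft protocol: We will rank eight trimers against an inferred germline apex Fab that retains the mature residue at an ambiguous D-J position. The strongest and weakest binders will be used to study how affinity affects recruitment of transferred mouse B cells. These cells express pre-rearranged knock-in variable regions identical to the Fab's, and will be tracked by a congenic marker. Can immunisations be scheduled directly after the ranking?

Comments: A single construct is representing the cells to be primed, which can mislead when those cells generate their own junctions. In human vaccine screening, a retained mature residue may flatter binding, so one substitutes the commonest residue at that position in unexposed repertoires.

That mismatch requires the target cells to differ from the construct. Yours start with exactly its sequence, so any help that the residue gives the Fab also applies to them. Keep the construct and schedule as proposed.

1. Measure the Fab's affinity for all eight trimers.
2. Select the strongest and weakest binders.
3. Transfer equal numbers of cells, and immunise the next day at matched doses.
4. Compare the marked cells in germinal centres at the same time point.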